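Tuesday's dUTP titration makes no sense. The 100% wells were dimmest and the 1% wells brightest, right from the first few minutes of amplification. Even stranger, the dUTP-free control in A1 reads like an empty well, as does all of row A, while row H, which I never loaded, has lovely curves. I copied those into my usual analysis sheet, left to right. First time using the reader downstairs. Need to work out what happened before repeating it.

The plate was almost certainly rotated 180 degrees in the downstairs reader. That would make my loaded row A appear as row H in reverse order, while the empty row H was reported as A. Copying left to right then reversed the titration, so the bright wells were really the high-dUTP ones, as I'd expect from more abasic sites.

I can check this in the raw export. On a 96-well plate, my A1 becomes H12, A2 becomes H11, and so on. The dUTP-free control should therefore be at H12, staying near dye background. If I loaded only part of the row, the occupied wells should all be at the right-hand end. I'll also look at the A1 mark on the reader's tray.

If that matches, Tuesday's data are usable and I don't need a repeat. I'll keep the original file, remap a copy (true column is 13 minus reported column), and reassign every concentration from my loading notes, including the control. If it doesn't, I'll put fluorescent dye in A1 of a spare plate, load it as I did on Tuesday, and see where it appears before using more reagents.

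Next time I'll mark the plate's A1 corner and match it to the tray.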